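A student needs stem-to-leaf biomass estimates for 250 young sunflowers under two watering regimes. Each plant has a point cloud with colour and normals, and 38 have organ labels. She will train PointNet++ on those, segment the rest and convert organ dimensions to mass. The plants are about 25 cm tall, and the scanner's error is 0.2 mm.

**Is 0.2 mm of training jitter enough?**

It probably leaves so few plants easy to memorise, and missed stems would distort her biomass ratios.

**What should she try?**

She should compute normals first, then add fresh, unclipped Gaussian noise to training coordinates only, comparing standard deviations of 0, 2, 4, 8 and 12% of height, and higher if scores keep rising.

**Should she reject settings that obliterate the stems?**

No, these can add roughly 15 points of stem F1. Evidence is limited, so she should choose by validation stem F1 and confirm on untouched plants.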